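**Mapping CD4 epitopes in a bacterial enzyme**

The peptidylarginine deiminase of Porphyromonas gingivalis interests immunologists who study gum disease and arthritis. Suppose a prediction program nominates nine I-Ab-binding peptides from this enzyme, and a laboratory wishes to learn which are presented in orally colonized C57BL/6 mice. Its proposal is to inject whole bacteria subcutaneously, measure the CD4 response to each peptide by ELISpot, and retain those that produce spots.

The weakness of this proposal lies in what it throws away. In these mice, subcutaneous priming with P. gingivalis can fail to reveal an epitope that is naturally presented during oral colonization. Although the evidence amounts to one gingipain epitope examined without a priming control, a negative recall should not eliminate a candidate. Whole bacteria may scatter the response across too many specificities, or may prime poorly because of dose, route or absent adjuvant.

The sound design starts with peptide immunization, which expands rare specific cells under either explanation. It then challenges them with peptide and killed bacteria in parallel. Both are needed, since a synthetic peptide can occupy class II molecules directly, while the native enzyme generally requires uptake and proteolysis.

First, inject the nine peptides subcutaneously as one pool, at 100 µg each, with 25 µg LPS in incomplete Freund's adjuvant. Control mice receive the adjuvant without peptides.

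On day 12, isolate CD4 cells from the spleen and draining nodes. Combine 5 × 10^5 of them with 3 × 10^5 irradiated naive splenocytes (2000 rads) in 200 µl per well. Set up separate wells for each of three subpools of three peptides (25 µg/ml per peptide), killed bacteria (1 × 10^8 CFU equivalents), medium alone and ConA (2.5 µg/ml). After 46 hours, develop the IFN-γ and IL-17A ELISpots.

Next, wherever both a subpool and the bacteria elicit responses, immunize a new group with that subpool and repeat the assay using single peptides and bacteria. A strong peptide response without a bacterial response does not qualify.

Finally, because even a qualifying peptide does not always make a usable tetramer, perform enrichment with 25 nM tetramer in colonized and sham mice. The laboratory should thus begin by immunizing with all nine peptides, and commission tetramers for those that pass both recalls.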